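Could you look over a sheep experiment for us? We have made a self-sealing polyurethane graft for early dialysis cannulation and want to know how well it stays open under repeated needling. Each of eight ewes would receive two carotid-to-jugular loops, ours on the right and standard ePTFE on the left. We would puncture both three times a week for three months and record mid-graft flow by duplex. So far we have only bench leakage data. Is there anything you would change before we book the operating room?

Yes, I would give each ewe a single loop. In goats, grafting both sides can narrow both jugular outflows in about a month, with engineered material or ePTFE, and the resulting brain edema can cost the animal its life. Your layout likewise leaves no healthy jugular in reserve.

The evidence is limited, laboratories disagree, and sheep may have different collateral drainage. Review the anatomy with your veterinarian and use your earliest ewes to check whether outflow narrowing develops.

1. Preserve the opposite jugular, with a sham operation only if you need that control. This should protect head drainage, although it will not stop stenosis on the operated side.
2. Draw material and side at random, giving four ewes per material, split equally between left and right. Eight animals can show feasibility. Add more to compare patency.
3. If two loops are essential, settle neurological stopping criteria beforehand and watch a few ewes well into their second month before operating on the rest. Divide the number you need by one minus the expected loss fraction. One third is a rough placeholder borrowed from goats, which turns eight into twelve. Replace it as your experience grows.
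4. Extend the duplex examination to both jugulars every week. If both are narrowing, get prompt veterinary review and shorten the interval, even when the loops flow and needle well. The brain takes priority over the access. A swollen head, dullness, head pressing, unsteadiness, blindness or seizures needs emergency care.
5. Cut sections through the venous junction and the vein beyond it before calling any failure thrombotic, because intimal overgrowth may be responsible. Examine the brain of any ewe that dies early.
6. Work out patency with every implanted loop counted. Ewes removed for stenosis are among your worst outcomes, so a figure based on survivors will be too high.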